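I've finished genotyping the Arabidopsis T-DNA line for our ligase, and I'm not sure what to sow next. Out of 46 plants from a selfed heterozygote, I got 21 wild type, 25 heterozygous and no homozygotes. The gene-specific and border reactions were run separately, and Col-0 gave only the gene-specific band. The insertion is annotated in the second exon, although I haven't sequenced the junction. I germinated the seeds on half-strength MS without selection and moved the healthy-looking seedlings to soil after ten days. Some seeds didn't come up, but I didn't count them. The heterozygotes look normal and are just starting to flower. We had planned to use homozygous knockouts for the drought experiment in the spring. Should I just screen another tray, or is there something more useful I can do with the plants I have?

Skip the tray and open siliques on your heterozygotes. You expected about 11 homozygotes, so the likely explanations are:

1. Embryo lethality gives about 25% white or shriveled seeds. Compare ten siliques with wild-type siblings, 8–10 days after pollination.
2. A gametophytic defect fits your near 1:1 ratio. Female defects leave up to half the ovules undeveloped, while male defects leave full siliques. Cross reciprocally with Col-0 now and genotype about 100 progeny each way, expecting 50% carriers normally.
3. Weak homozygotes were left behind at transplanting. Plate 100 seeds with 1% sucrose, count nongerminators and genotype the runts.

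Sequence the junction and order a second allele, since T-DNA translocations also cause abortion. For spring, start inducible artificial microRNA lines now, or use heterozygotes if their transcript is reduced.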